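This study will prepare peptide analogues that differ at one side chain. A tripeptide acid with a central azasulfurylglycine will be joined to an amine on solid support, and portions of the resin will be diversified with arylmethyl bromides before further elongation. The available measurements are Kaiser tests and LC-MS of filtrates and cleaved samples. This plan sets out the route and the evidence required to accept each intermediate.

Loss of free amine does not show that a whole fragment has attached. If the sulfonyl-bound hydrazide nitrogen carries hydrogen during activation, the main product can contain only the fragment's N-terminal residue and still give a negative Kaiser test. Base-free activation can instead produce a sulfahydantoin. Our essential precaution is therefore to block that nitrogen before activating the acid. Operations will be at room temperature except where specified.

1. We will make the tripeptide tert-butyl ester with N-terminal Alloc, which tolerates both piperidine and alkylation.
2. We will install Fmoc on the sulfonyl-bound hydrazide nitrogen with Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4 equivalents) in aqueous dioxane, allowing 1 hour at 0 °C and 18 hours at room temperature before chromatography.
3. The ester will be cleaved in 1:1 TFA/dichloromethane over 1.5 hours.
4. Coupling will use 1.25 equivalents each of acid, DIC and HOBt in DMF for 18 hours. Acetic anhydride capping will follow with Fmoc still attached.
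5. Two 30-minute treatments with 20% piperidine in DMF will uncover the nitrogen.
6. Each portion will receive its bromide and 40% aqueous tetraethylammonium hydroxide, 3 equivalents each, in DMF for 18 hours.
7. Alloc will be removed by two 2-hour treatments with Pd(PPh3)4 (0.2 equivalents) and dimethylbarbituric acid (7 equivalents) in 3:2 dichloromethane/DMF. A 0.5% sodium diethyldithiocarbamate wash will precede elongation.

Acceptance will rest on LC-MS after coupling and after alkylation. The deletion product retains Alloc, and its mass equals the unsubstituted target minus 94 Da minus the fragment's C-terminal residue mass. Filtrates will be searched for sulfahydantoin, 18 Da below the unsubstituted acid. We will weigh remaining starting material against dialkylated product before repeating any alkylation.

Deprotonation is only the suspected cause of fragmentation, and support comes from a single peptide family, so these checks apply to every new fragment.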